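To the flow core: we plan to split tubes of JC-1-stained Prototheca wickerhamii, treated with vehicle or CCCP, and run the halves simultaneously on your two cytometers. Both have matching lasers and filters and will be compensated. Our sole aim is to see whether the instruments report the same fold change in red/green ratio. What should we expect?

Expect agreement, within ordinary measurement error.

An indirect signal can mislead in an unfamiliar organism once it is translated into physiology. In this species CCCP can raise the JC-1 ratio, for reasons unknown, and reading that as hyperpolarization would be unjustified.

Your comparison never makes that translation. Whether the ratio rises or falls, both machines receive the same stained suspension at the same moment, so any odd dye behaviour reaches them equally. Go ahead as planned. Use equivalent gates, keep both detectors in their linear range, subtract background, and compare the CCCP-to-vehicle fold change between instruments for each pair of tubes.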